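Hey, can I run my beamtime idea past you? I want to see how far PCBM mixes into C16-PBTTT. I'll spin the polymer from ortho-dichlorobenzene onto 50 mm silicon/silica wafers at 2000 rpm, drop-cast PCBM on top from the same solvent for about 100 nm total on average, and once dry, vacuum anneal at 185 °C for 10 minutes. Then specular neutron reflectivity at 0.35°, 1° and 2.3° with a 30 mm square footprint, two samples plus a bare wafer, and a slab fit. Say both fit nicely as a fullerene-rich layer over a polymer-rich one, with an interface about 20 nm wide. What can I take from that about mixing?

Suppose that 20 nm turned out to be wrong, even though both samples agreed and the bare wafer fitted perfectly. The step I'd suspect is the drop-casting. The wafer checks your substrate and instrument, and the second sample repeats the same drying, so neither tells you whether the film is uniform.

Dichlorobenzene dries slowly, leaving rings, thick patches and often PCBM aggregates. Your 30 mm footprint adds up reflectivity from all of them. Thickness differences of roughly 10 to 20 nm would badly damp the fringes of a 100 nm film, and drop-casting can easily give several tens of nanometres. A slab fit absorbs that damping into roughness and grading, so locally sharp layers can fit nicely as a broad interface. Annealing at 185 °C won't level the film over millimetres, and may add PCBM crystallites. I think this problem is likely and at least as large as your signal.

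You're also putting the polymer's own solvent back on it. PBTTT dissolves poorly at room temperature, so the layer may survive, but it can swell, roughen and take up PCBM during that long drying. Any real mixing could therefore predate the anneal.

I'd take only that the film is, on average, richer in fullerene towards the top. A lower-layer scattering length density well above neat PBTTT would suggest uptake, but you can't quote 20 nm as an interdiffusion width or derive a miscibility from this fit. Before beamtime, map thickness across the footprint by ellipsometry or profilometry, aiming for variation within a few nanometres. I expect you'll need to spin the PCBM from a solvent that leaves PBTTT intact, or transfer a separately made film. Then measure neat polymer and the same bilayer before and after annealing, with AFM to check for crystallites. The change in the polymer layer's scattering length density will be your best measure of mixing.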